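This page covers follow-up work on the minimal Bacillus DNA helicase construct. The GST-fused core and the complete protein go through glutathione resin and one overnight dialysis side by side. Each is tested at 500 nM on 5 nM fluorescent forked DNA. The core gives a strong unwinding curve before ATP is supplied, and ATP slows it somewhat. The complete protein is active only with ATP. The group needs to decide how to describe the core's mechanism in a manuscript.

Curves like these can arise when a core picks up nucleotide in the cell and keeps it throughout purification. Constructs can differ in retention, so parallel handling of the complete protein is no safeguard. Neither fast unwinding nor slowing by ATP excludes this explanation. Steps 3 and 4 matter most.

1. Record A260/A280 for both proteins, using their dialysis buffer as the blank. Protein alone reads about 0.6, and a reading near 1 points to nucleotide or nucleic acid.

2. Calculate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm, GST included. This treats all extra absorbance as adenine nucleotide. At our concentrations, one per subunit would be a hundred per DNA molecule.

3. Reserve some core and dialyze the rest through fresh buffer changes until R plateaus near 0.6. Test for nucleic acid if it will not fall. Run SDS-PAGE, because lost or degraded protein would also reduce activity.

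4. Test reserved and redialyzed core at matched concentrations, each with and without ATP. Activity that vanishes and returns with ATP supports carryover. Failure in both conditions suggests damage.

5. Purify the core's Walker A lysine-to-alanine mutant identically, since an inactive mutant argues against a contaminating enzyme. Verify strand separation on a gel, because cleavage can also raise fluorescence.

6. If activity outlasts depletion or mutation, investigate nucleases and melting by single-strand binding, which need no motor.

7. Write "unwound DNA without added ATP" for now, since that is all you observed. If the requirement returns, call it consistent with co-purified nucleotide.

The basis for this procedure is indirect and covers very few proteins. Identifying the bound material, or proving it gone, takes chromatography or mass spectrometry of a denatured extract.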